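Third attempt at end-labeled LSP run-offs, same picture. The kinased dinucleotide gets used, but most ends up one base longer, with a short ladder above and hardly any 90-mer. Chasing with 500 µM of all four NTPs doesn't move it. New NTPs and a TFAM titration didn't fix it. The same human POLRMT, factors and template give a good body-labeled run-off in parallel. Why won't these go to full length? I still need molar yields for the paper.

The dinucleotide is the likeliest problem, assuming it is pAA. The LSP transcript begins AAAG, and pAA can add G prematurely, probably by pairing at +2 and +3. That makes pAAG, a dead end that extra NTPs won't chase. It also slips with ATP, which would explain the ladder. Ordinary abortive products may contribute too, since an end label makes a 3-mer as bright as a 90-mer.

Switch to the RNA trimer AAA, matching +1 to +3, which primes efficiently despite being a homopolymer. Kinase it, start at 10 µM with 500 µM NTPs, and confirm that you get the 90-mer. Keep unextended primer on the gel. Run-off concentration is then total primer concentration times the fraction of lane counts in the run-off, counting only primed RNA.

You can also get molar yields from the body-labeled reaction that already works:

1. Use your usual conditions with a known cold concentration of the labeling nucleotide, for example 10 to 50 µM UTP with 5 µCi of alpha-32P UTP in 20 µL.
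2. Stop directly in formamide/EDTA and load a known fraction, which avoids precipitation losses.
3. Spot dilutions of the complete reaction on filter paper and expose them beside the dried gel, staying below saturation. These standards cancel out isotope decay.
4. Calculate the fraction of total label in the run-off, correcting for background and loading. Multiply by the total pmol of UTP and divide by the number of U residues in the transcript. For example, 1% of 200 pmol in an RNA with 20 U residues is 0.1 pmol.
5. Run three independent reactions, with a time course if you want rates, and report the result as full-length RNA per template.

If you want to settle the cause, give the labeled dinucleotide GTP alone and ATP alone, and run a 20 to 25% gel. A trimer with GTP indicates premature G addition, and a ladder with ATP indicates slippage.

If AAA also fails and you need an end label, use gamma-32P ATP with about 50 µM cold ATP. It gives one label per transcript, though you'll need a longer exposure.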